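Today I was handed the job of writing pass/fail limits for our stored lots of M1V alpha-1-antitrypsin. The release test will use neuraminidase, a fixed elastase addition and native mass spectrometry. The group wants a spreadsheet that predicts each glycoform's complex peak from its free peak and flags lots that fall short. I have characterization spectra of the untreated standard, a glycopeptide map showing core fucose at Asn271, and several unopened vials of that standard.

The natural first move is to copy each glycoform's complex/free ratio from the characterization spectra, since neuraminidase leaves fucose alone. But that could make me fail good lots. M1V loses its fucose advantage on desialylation, apparently because the fucose works by positioning sialylated tips near the reactive loop. That mechanism is inferred, but the loss does not depend on its being right.

So I need a standard that has gone through the release procedure. I will run digested and untreated portions at the same substoichiometric elastase dose on three independent occasions, confirming complete digestion. For peaks 146 Da apart, I will calculate R = complex/free and F = R(monofucosylated)/R(non-fucosylated).

If the digested F and its uncertainty sit within our tolerance around one, both spreadsheet rows get the same rule: predicted complex = shared R × free intensity. If F stays high, I will look for leftover sialic acid and adducts before setting limits.

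I should also note that this test cannot certify the intact protein's fucose advantage, and that other variants need their own validation.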